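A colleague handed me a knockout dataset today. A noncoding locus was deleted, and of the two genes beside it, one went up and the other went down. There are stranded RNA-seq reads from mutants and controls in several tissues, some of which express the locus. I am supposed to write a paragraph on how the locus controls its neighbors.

What else went missing with that DNA? It may have held termination signals on both strands. Any promoter left behind could then transcribe onward, padding a gene's counts on the same strand or perhaps suppressing a gene on the other. Both changes could occur without any normal regulation, even if a neighbor is divergent.

Above all, I need a picture of the entire interval, with unique reads split by strand and genotype, from an expressing tissue, and with weak signal visible. I cannot trust annotated starts, so I will look for upstream transcription and short antisense RNAs, especially near CpG islands. Which transcripts lose only their ends, and how far do they now go?

For those, I will test counts in retained windows on either side of the deletion, then normalize by window length and library size to compare with the gain. Assembly and strand-specific RT-PCR can show whether the RNA is continuous. Tissues where its promoter is silent should lack it.

I do not know how common this is, so the reads must decide. If they show readthrough, my paragraph will describe the allele and leave normal function open. If deep coverage shows none, RNA, transcription and DNA effects remain to be separated.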